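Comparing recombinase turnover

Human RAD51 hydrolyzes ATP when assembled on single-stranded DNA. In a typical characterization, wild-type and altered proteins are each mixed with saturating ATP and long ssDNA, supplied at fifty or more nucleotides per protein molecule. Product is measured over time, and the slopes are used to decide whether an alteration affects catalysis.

Fifty nucleotides per protomer is far beyond the three that RAD51 occupies. At such ratios, wild type can be well past its activity maximum and indistinguishable from a variant that is otherwise almost twofold slower. Make the comparison near three nucleotides per protomer instead. Confirm the optimum for each protein by varying DNA from zero to 30 nucleotides per protomer, sampling closely around three, with protein and ATP fixed. A maximum displaced toward more DNA points to faulty binding or assembly, whereas one that is merely lower suggests another cause.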